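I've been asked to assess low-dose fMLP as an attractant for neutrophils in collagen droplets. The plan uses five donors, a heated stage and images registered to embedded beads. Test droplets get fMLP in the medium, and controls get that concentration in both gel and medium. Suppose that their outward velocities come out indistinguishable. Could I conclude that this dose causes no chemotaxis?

Stage movement is the obvious worry, but registering to the beads removes it.

What bothers me is that both arms are treated. Anything they share vanishes from their difference, including the effect I want. Malaria parasites engineered for drug-controlled protein depletion can have poor transport even before depletion, possibly from incomplete expression, so a flat comparison makes the protein look dispensable.

My controls could likewise be responding already. Neutrophils can drift outward with equal attractant on both sides, perhaps because collagen adsorbs some. That could cancel much of a weak response, and I'd dismiss a working dose.

So a null difference wouldn't exclude chemotaxis. I'll add attractant-free droplets for every donor, confirm that their outward velocity is near zero, and subtract that instead. I'll also put fMLP in the gel alone, which should send cells inward. The equal-concentration droplets will serve for speed, with their drift reported separately.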